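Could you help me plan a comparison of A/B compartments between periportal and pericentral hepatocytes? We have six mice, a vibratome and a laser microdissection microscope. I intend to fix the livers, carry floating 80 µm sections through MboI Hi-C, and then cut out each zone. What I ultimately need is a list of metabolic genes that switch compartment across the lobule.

Change the sections to 8–10 µm first. MboI digests thicker liver poorly, leaving few real ligation junctions for calling compartments. Get strength from fixation: after 1% paraformaldehyde for 4 h at 17°C, thin sections withstand the hour in 1.2% SDS at 65°C that precedes digestion. This cutoff has narrow support, so run MboI digests of several thicknesses on a gel, looking for a shortened smear. Micrococcal nuclease would mislead you because it also digests thick sections. Once digestion works, build libraries and compare compartments by zone.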